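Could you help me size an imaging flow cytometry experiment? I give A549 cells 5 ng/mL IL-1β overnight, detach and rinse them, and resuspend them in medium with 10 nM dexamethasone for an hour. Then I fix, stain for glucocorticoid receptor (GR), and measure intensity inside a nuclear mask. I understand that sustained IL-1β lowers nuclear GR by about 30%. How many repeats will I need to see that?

Change the resuspension medium before calculating repeats. A drop of about 30% applies when IL-1β is present both overnight and during the steroid hour. Your rinse removes it, so expect roughly the steroid-only signal. Inhibition appears to need ongoing signaling as well as prior exposure.

1. Grow flasks overnight with and without IL-1β, and harvest them identically. For the continuous arm, keep cytokine in the harvesting solutions too.
2. Challenge cells from each overnight condition with dexamethasone, either alone or with 5 ng/mL IL-1β. Add vehicle and cytokine-only tubes.
3. Express each arm as 100 × its nuclear intensity / steroid-only nuclear intensity. Expect about 70 for continuous exposure and near 100 for either phase alone.
4. Record cytoplasmic and whole-cell GR as well, since receptor loss can also dim nuclei.

Size the study on continuous exposure versus steroid alone, using the variation between independent pilot cultures. The expected drop rests on limited evidence from one cell line, so use that pilot to check that it survives detachment.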